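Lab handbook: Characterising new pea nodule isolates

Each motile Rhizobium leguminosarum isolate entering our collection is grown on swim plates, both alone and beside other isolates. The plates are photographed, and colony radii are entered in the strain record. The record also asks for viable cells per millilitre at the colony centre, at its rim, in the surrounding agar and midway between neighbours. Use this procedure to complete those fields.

The usual shortcut sets the rim at 10⁷–10⁸ cells/ml, as for faintly cloudy broth, and assumes an exponential drop outside it. This can underestimate nearby clear agar about 100-fold, since a thin, hazy layer conceals cells and some swimmers appear to move ahead of visible growth.

1. Plan for high counts in clear agar. Bradyrhizobium diazoefficiens in 0.35% agar can carry roughly 10⁷ CFU/ml at 4 mm past the rim and 10⁸ between colonies. These single-strain values are only a warning of what is possible, so measure each isolate afresh.
2. Reserve an uninoculated plate as the blank, because no part of a test plate can be presumed empty.
3. Mark the centre, rim, gap and several measured outer distances. Extend a pilot series until counts reach the detection limit, since one position cannot reveal the population's reach.
4. Sample inward with fresh tips to avoid carrying cells from dense regions into sparse ones.
5. Transfer 100 µl of agar into 900 µl of sterile diluent. Vortex for 30 seconds, shake for 10 minutes and vortex once more to release cells from the gel.
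6. Spot three 20 µl drops per dilution, covering total dilutions of 10⁻² to 10⁻⁶ for clear samples and continuing to 10⁻⁸ for turbid ones. This breadth matters most, because underdiluted drops cannot be counted. Narrow it only after the pilot.
7. Count when colonies are distinct, checking daily for about five days so that they do not merge.
8. Record CFU/ml as mean colonies/(0.02 ml × total dilution). Include the initial suspension, or the answer will be tenfold low.
9. Check surprising counts by looking for fluorescently tagged cells in the clear agar before rejecting them as carryover.
10. Apply live/dead staining and test outgrowth in fresh medium before recording a gap as killing, because it may hold living but suppressed cells.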